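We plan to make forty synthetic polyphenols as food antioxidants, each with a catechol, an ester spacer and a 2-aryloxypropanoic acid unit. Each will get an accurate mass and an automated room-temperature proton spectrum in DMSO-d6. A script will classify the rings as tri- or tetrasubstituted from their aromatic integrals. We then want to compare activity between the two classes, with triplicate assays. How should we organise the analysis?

Your comparison inherits its group labels from a tally of detectable peaks. Such a tally can run low whenever a molecule switches among states on roughly the timescale that the measurement distinguishes. Affected lines sink into the baseline while the remainder look normal, so software has little reason to flag the spectrum.

Natural salvianolic-type acids with an aryl ether beside a carboxyl can lose aromatic and oxymethine signals in your solvent. Exchange is probably responsible, but that hasn't been established, and I can only suspect it in your analogues. It would move trisubstituted compounds into the tetrasubstituted class, blurring a real activity difference or creating a false one. Replicating the assays would do nothing to correct those labels.

Put a formula check ahead of the statistics, and have the script store each C–H count as a lower bound. It should subtract observed C–H and exchangeable protons from the formula and flag any remainder, without assigning it to hydroxyls by default. Flag any doublet of doublets near 8 and 2 Hz that lacks its meta partner, too. Add a few microlitres of D2O to flagged tubes, rerun them, and inspect by eye for new broad peaks. Where gaps persist, collect warm HSQC and HMBC, trying 328 K first. Fix the two classes after those checks, and then compare their activities.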